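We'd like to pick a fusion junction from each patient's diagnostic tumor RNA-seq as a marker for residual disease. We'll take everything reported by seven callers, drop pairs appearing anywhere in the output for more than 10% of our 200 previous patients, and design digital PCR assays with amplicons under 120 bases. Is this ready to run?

The words "anywhere in the output" give me pause, because they let any one judge enter a conviction. A record kept that way is dominated by the judge with the lowest standard of proof. For you, that is the noisiest caller, whose false calls in previous patients can make a real fusion seem to be background. You could lose someone's best marker and decide that they have nothing to track.

Before ordering primers, rebuild the table with caller names retained, and ask about agreement before recurrence. Require three of seven callers within a sample, past or present, and calculate frequency from those calls alone. Keep 10% only if it comfortably exceeds your commonest driver's prevalence. Let known pathogenic pairs through on two votes, and review those with one. Then check locally that confirmed fusions survive when their own patients are omitted from the table.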